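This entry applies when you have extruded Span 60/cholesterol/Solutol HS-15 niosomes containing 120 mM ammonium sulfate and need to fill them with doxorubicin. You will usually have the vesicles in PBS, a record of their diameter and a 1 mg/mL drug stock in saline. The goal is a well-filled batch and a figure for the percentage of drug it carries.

1. Exchange into 0.1 M Tris, pH 9.0, shortly before loading. Staying in PBS costs about half the entrapment, probably because less drug is uncharged and able to cross.
2. Add one volume of drug stock to nine of vesicles and keep them dark at room temperature. Do not borrow the 60 °C incubation used for liposomes. These membranes already admit drug, and heat appears to dissipate the gradient that traps it. Evidence is limited, so check a heated aliquot once.
3. Sample at 15, 30 and 60 minutes, because entrapment can peak and decline.
4. Save some whole suspension and promptly pellet the remainder at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, then read against matched standards at 482 nm. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).
5. Include vesicles with Tris inside and out, since considerable uptake occurs without a gradient. Spin drug alone and check total recovery, since alkali can precipitate or degrade it.
6. Purify before use, because a third or more may remain free.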